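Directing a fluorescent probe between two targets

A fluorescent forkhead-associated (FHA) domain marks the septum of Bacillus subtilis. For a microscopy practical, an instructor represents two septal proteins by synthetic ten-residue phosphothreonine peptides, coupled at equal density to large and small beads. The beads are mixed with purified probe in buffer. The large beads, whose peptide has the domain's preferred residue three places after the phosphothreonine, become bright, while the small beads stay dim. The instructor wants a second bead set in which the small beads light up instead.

The brightness of an FHA target reflects both how much phosphothreonine it offers and how tightly the domain binds it. With whole proteins in cells, the local motif need not settle either quantity. A protein may touch the domain through a second surface, or dominate because its phosphosite is plentiful and exposed. A motif swap can then fail to move the probe, and one must look for outside contacts and mutate both partners.

These beads, however, carry only ten-residue peptides at equal density. The rest of each protein is absent, the phosphate was installed during synthesis, and no enzyme is present to remove it. Local sequence is the difference that remains, so the ordinary exchange of residues is the right design.

1. Order both peptides again with their +3 residues exchanged. Keep the length, linker and phosphothreonine position unchanged.

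2. Order an unphosphorylated version of the intended new binder. It will show whether binding still requires phosphate.

3. Check the supplier's purity and mass data, then couple each peptide to its bead size at the density used before. Prepare blocked beads without peptide in both sizes.

4. Incubate the original set, the new set and the controls with the same probe concentration until the signals stop changing.

5. Image them with identical settings, avoiding saturated pixels. Measure mean rim intensity, since total fluorescence depends on bead size, and subtract the value for blank beads of matching size.

6. Divide the corrected intensity of the small beads by that of the large beads. A successful reversal takes this ratio from below one to above one, with the unphosphorylated control near background.

If the contrast is modest, neighboring residues probably contribute, and exchanging the entire peptides will reproduce the original contrast in reverse. The finished set demonstrates the domain's peptide preference, which is all the practical requires.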